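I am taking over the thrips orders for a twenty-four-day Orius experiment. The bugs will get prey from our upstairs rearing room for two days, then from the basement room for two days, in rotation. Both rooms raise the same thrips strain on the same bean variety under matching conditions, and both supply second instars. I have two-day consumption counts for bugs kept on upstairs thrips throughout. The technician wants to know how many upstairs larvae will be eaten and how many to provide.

The natural first move is to halve the continuous-feeding total, since upstairs prey are present half the time. Is there any reason their consumption per period should change?

There would be if the intervening food were much richer. After two days on moth eggs, these bugs can largely wait out a spell of poor prey, and counts from animals living on that prey alone then overpredict intake. Here, though, the basement supplies the same thrips at the same stage from the same host plant. From the predator's side, the diet never changes. My baseline animals and experimental animals will be in the same nutritional condition, so halving is right.

With B as the number eaten per dish in two days, the six upstairs periods give an expected 6B per dish. I will set the ration comfortably above B, then request six times that ration times the number of dishes, plus a margin for handling losses. As usual, I will count survivors at each change, note predator deaths and keep predator-free dishes for background losses. The order can go in on that basis.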